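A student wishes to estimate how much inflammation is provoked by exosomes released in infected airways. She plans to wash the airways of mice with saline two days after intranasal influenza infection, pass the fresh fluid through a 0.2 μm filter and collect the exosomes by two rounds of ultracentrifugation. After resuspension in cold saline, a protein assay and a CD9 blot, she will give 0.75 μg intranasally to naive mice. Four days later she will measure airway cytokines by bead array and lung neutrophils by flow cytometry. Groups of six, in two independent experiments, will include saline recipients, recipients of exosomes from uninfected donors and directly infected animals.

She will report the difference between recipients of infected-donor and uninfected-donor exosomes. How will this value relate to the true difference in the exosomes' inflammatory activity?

The comparison isolates exosome activity only if the two preparations differ in nothing else that causes inflammation. Two days after infection, however, airway fluid contains abundant infectious influenza virus. The virions are roughly 100 nm across, within the size range of exosomes, so many will pass through a 0.2 μm filter and pellet in both ultracentrifugation rounds. Fresh material kept in cold saline will remain infectious. The protein assay counts viral and exosomal protein together, and the CD9 blot confirms that exosomes are present without showing that virus is absent.

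The small dose does not make this negligible, because the contaminant replicates. The preparation is delivered to the airways of susceptible mice, and four days allows many rounds of infection. This will raise cytokines and recruit neutrophils, the very outcomes being measured, whereas the response to a single small dose of exosomes may already be fading.

The controls cannot separate these effects. Saline and uninfected-donor exosomes contain no virus, so the contamination falls on one side of the subtraction. Directly infected mice show what infection looks like, but a resemblance to them could be misread as evidence of potent exosomes. Repeating the experiment will reproduce the bias.

She should separate exosomes from virions, for example by immunoaffinity capture with depletion of haemagglutinin-bearing particles, and process both donor groups identically. She should then confirm by plaque assay that the preparations and recipient lungs are free of infectious virus.

As planned, her value will overestimate the true difference in exosome activity, probably greatly, because much or even most of it will come from influenza infection transferred to the recipients.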